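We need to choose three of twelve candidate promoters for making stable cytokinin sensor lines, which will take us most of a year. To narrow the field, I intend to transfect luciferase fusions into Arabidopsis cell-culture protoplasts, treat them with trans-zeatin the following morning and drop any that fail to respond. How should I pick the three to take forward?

Next-morning treatment is customary, but it could eliminate good sensors. With ARR5p::LUCm3 in such protoplasts, resting overnight increases brightness while removing most induction relative to background.

Screen on the day of transfection instead. Add luciferin after 6 hours of rest, then hormone or mock an hour later. Compare the areas under the treated and mock curves by ratio and by difference. Your promoters may differ in timing, so check apparent negatives with one batch split across 6-hour, 8-hour and overnight rests. Take forward the three with the clearest reproducible induction.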